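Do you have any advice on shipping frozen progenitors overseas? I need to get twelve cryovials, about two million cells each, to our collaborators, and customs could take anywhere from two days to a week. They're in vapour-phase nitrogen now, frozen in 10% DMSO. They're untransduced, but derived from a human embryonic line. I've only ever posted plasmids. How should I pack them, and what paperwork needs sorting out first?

Use a liquid nitrogen dry shipper with at least a 14-day hold time, through a specialist courier such as World Courier or Cryoport. Dry ice is a cheaper fallback, but only with guaranteed replenishment in customs.

Sort out the paperwork before booking:

- Get an MTA signed, and check that the original line's agreement and consent allow derivatives to be transferred.
- Have your collaborators confirm import permits and embryonic stem cell approvals, since some countries restrict derivatives too. Check your own export rules.
- Ask your biosafety officer to classify them. Screened, non-infectious cells usually travel as exempt, while suspected infectious material generally needs UN3373.
- Prepare a customs invoice, a non-infectious declaration and mycoplasma results, and declare any serum, which can trigger animal-product permits.

Charge the shipper according to its manual, usually over 24 hours, pour off all free nitrogen, and check its weight. Put the vials in precooled, cryo-rated leakproof secondary packaging with absorbent, transfer them quickly, and include a temperature logger. Mark it to stay upright, as tipping sharply shortens the hold time. If you use dry ice, it needs a vented box, UN1845 labelling and a trained sender.

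Ship on a Monday, clear of holidays, with the documents and thawing protocol emailed ahead. Test-thaw a spare vial first and, if these are precious, send six now and the rest once they've recovered well.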